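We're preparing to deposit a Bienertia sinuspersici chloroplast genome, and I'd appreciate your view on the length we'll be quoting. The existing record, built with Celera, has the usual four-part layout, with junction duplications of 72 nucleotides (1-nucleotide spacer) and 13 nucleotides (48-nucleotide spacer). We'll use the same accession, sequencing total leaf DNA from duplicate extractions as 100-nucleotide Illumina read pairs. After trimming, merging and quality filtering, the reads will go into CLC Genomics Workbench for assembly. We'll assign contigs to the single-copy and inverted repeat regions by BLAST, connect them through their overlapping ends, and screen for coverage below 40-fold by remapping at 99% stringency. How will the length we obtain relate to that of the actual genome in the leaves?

Let's put the repeats beside the reads, because collapsing a real duplication would shorten our genome. The smaller one spans 13 + 48 + 13 = 74 nucleotides, which fits inside one read. The larger spans 145, so we could lose 73 nucleotides there. However, a 100-nucleotide read can cross one 72-nucleotide copy with distinguishing sequence on both sides, and merged pairs of roughly 150 to 190 can cross the whole array.

Will we run out of such reads? Leaf DNA typically gives chloroplast depth in the thousands. At roughly 1,000-fold, about ten reads start at each position, so over a hundred would bridge each copy with useful flanks. Collapse is therefore unlikely to be forced on us. Our 40-fold screen could miss a bad join at that depth, so we should look at the junction reads directly, where an error would leave a stack of clipped or rejected reads.

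We should expect our length to match the actual genome, with the inverted repeat counted twice. It needn't match the Celera record, whose duplications could themselves be joining artefacts. If both are, we would come out roughly 134 nucleotides shorter, and with reads running cleanly across all four junctions, we should quote our own figure.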